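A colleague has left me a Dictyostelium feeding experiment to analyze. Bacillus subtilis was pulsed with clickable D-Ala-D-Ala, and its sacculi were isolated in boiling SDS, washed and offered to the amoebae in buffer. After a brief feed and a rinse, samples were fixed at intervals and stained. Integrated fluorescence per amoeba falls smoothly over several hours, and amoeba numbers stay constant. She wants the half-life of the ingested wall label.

I should fit the existing curve directly, using background-subtracted totals and L(t) = A·exp(−kt) + C, then give her ln(2)/k. I would distrust such a chase if living bacteria inside the host could go on building with retained probe, since that makes loss look slower than it is. Her amoebae ate SDS-boiled sacculi, which have neither precursor pools nor working synthetic enzymes. Nothing can put label back into those walls, so there is no reason to add an inhibitor or test for recovery. The measured decline gives the half-life she wants.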